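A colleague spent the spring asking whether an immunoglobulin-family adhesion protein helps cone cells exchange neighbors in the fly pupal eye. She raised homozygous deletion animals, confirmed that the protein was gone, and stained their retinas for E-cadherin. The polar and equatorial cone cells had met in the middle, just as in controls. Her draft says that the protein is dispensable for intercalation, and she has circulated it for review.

Normal-looking retinas like these can arise in two ways. The protein may be irrelevant, or its removal may weaken competing junctions together, so that the usual one still wins. Confirming the deletion cannot separate these possibilities. She needs mutant cells next to normal ones, where the balance could be upset.

I recommend the following work before submission.

1. Put the same deletion on an FRT chromosome and use FLP to induce small, marked clones.
2. In each ommatidium, record the position and genotype of all four cone cells and both primary pigment cells. The protein could act where pigment cells wrap the quartet, even if it is undetectable at the central junction.
3. Sort ommatidia by whether the mutant cells lose contact (anterior and posterior), gain contact (polar and equatorial), or surround the group. Separate cases with one mutant member of a pair from those with two. This sorting matters most, because harmless arrangements dilute a sensitive one in a pooled count.
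4. After wild-type intercalation has finished, score each quartet as retaining its old junction, stalled at a four-way vertex, completed, or abnormally sorted. Divide defective quartets by quartets scored within each class.
5. Compare every class with fully wild-type ommatidia in the same retinas and with her homozygotes. Failures concentrated in mixed ommatidia would suggest sensitivity to differences between neighbors.
6. Check whether the sensitive positions fit the protein's localization and the mosaic results for its binding partner.

A defect would show that an imposed imbalance disrupts the exchange, without proving that a natural one drives it. Normal outcomes across well-sampled classes would strengthen her negative conclusion. For now, the draft should say, "Cone cells intercalated normally when all cells lacked the protein. We have not tested for a role that depends on differences between neighbors."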